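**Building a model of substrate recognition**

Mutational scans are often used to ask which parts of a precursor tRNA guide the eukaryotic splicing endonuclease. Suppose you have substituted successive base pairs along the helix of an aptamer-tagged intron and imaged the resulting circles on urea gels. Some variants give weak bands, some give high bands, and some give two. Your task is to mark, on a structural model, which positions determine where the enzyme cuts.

The model will be only as sound as the cut assignments behind it. Marking every position that gives a high or split band could create a recognition element that does not exist. Substitutions can slow a circle whose junction is unchanged, and a doublet can yield a single junction. Indeed, the enzyme is thought to measure largely from the tRNA body, so helix changes may affect yield while leaving the sites intact.

Build the map from sequences. For wild type and each variant, amplify cDNA with divergent primers and align the junction to that construct's precursor, sampling both bands of any doublet. Mark a position as affecting site choice only when the circle gains exon bases or loses intron bases. Leave unsequenced variants unassigned. For shifted variants with normal junctions, conformation and modification are the first hypotheses to consider. Neither is established, and how commonly such shifts occur is unknown.

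Draw a second map for efficiency, using circle / (circle + precursor) across biological replicates. Before trusting it, check precursor abundance against a loading control and aptamer brightness against a total RNA stain of synthetic precursors.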